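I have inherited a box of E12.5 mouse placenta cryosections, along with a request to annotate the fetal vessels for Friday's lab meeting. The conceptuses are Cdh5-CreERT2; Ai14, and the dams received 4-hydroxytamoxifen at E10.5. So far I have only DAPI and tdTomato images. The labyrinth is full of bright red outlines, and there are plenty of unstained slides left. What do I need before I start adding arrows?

I cannot call every red outline a fetal vessel. Besides endothelium and roughly 70% of hematopoietic progenitors, this pulse labels sinusoidal trophoblast giant cells and syncytiotrophoblast layer I (SynT-I), so maternal blood spaces have red borders too. SynT-II stays unlabeled.

I will stain MCT1 for SynT-I and MCT4 for SynT-II, then use confocal microscopy to look for red trophoblast, an unlabeled MCT4 band, and red endothelium, in that order from maternal blood. Arrows go only on vessels confirmed by Endomucin on adjacent sections. Evidence for this pattern is limited, so these stains also check it.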